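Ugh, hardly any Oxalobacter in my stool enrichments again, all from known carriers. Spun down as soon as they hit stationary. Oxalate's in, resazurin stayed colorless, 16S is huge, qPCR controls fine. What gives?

You're most likely harvesting too early. The plateau in a stool enrichment reflects fast fermenters using up the yeast extract and carried-over nutrients, often within a day. Oxalobacter grows slowly, to low density, and may barely have started by then. That would give you huge total 16S with very little target.

Run a time course on two or three carriers at 37°C, sampling anaerobically at inoculation, your usual harvest, and days 3, 5, 7 and 10. Track Oxalobacter copies per mL and remaining oxalate, and harvest when most of the oxalate has gone. For a quick check, add calcium chloride to clarified supernatant and compare the precipitate with uninoculated medium. Acidify with acetic acid first so carbonate and phosphate don't mislead you. Include a reference strain, both alone and spiked into stool.

If copies climb late, it was timing. If the reference grows alone but not in stool, suspect acidification or other inhibition by the background flora. Check the spent broth's pH, aim for about 6.8, and use a smaller inoculum in well-buffered medium with no sugars, about 0.1% yeast extract and around 20 mM oxalate. If the reference also fails alone, check that the medium contains acetate, which it needs for biosynthesis. A few millimolar is enough.

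If the reference grows in both but the native strains never appear, they may have died before inoculation, since colorless resazurin says nothing about earlier air exposure or freezing. Use fresh stool kept anaerobic, and ask donors about recent antibiotics. If oxalate disappears without a qPCR rise, either other degraders are using it or your primers miss that donor's Oxalobacter, so check their coverage.

Once oxalate is being consumed, two or three transfers at 1 to 10% into fresh medium will thin out the background. If you only need carriage status, qPCR for oxc directly on stool DNA is a good fallback, provided the primers are specific for Oxalobacter.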